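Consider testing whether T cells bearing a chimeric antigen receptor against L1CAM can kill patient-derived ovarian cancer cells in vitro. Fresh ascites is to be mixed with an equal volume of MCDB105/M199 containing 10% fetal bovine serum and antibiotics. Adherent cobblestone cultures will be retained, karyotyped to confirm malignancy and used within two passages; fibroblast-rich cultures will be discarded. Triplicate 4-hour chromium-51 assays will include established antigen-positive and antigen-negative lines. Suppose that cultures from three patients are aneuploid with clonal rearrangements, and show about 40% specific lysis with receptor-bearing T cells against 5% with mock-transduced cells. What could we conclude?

I first want to know whether the targets are really tumour cells. Ascites contains mesothelial cells that also grow as cobblestones, so appearance alone would not persuade me. Aneuploidy with clonal rearrangements does, but could it have arisen in culture? Normal cells would have to acquire those changes and expand substantially within two passages, independently in three patients. That is very unlikely, whereas such karyotypes are typical of ovarian carcinoma. Culture may favour some tumour subclones, and some normal cells may remain, but neither plausibly creates the killing seen here.

Next I ask what differs between the two effector populations besides the receptor. Transduction and expansion could leave one more activated or more broadly cytotoxic, and if the donor is unrelated, alloreactivity might not cancel exactly. That would have to explain 35 percentage points in four hours, when mock cells manage only 5%. It seems unlikely, and the antigen-negative line tests directly for such indiscriminate killing.

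Then there is the chromium calibration. Primary cells may load and leak differently from established lines, so I would be careful about ranking their sensitivities. However, receptor-bearing and mock cells are compared on the same labelled targets, using the same spontaneous and maximum release values. An error there shifts or rescales both results, and with ordinary spontaneous release it cannot manufacture this gap.

Provided the positive and negative lines behave as expected, I would conclude that the L1CAM receptor enables T cells to kill early-passage malignant cells from these three patients in vitro, at the effector-to-target ratio tested. L1CAM recognition is by far the likeliest mechanism, and staining or blocking the antigen on these cultures would confirm it. I would not extend the result to every tumour subclone or to efficacy in patients, but the question posed is answered positively.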